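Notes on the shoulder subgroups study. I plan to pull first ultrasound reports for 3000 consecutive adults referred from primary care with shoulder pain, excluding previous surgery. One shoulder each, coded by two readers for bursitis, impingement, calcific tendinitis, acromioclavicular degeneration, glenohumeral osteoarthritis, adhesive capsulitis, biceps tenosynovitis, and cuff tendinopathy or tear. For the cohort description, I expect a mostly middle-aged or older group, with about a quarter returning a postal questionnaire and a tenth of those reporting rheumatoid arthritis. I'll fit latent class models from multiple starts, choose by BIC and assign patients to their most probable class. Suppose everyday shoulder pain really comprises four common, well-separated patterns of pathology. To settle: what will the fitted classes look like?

Your sample is ample for the model. Eight binary findings give 256 possible profiles, while four classes need only 35 parameters. Even a class holding 10% of patients would have about 300 members. The low questionnaire return costs you nothing here, because the classes come from all 3000 reports.

I did wonder whether rheumatoid arthritis could create its own cluster. You expect about 750 replies and 75 reported cases, which implies roughly 300 in the cohort if responders are representative, and probably fewer given the looseness of self-report. A fifth class adds nine parameters, so it must improve the deviance by about 72 to win on BIC. A few hundred patients could achieve that if they shared a distinctive profile. However, you aren't coding erosions or glenohumeral synovitis, and their bursitis, tenosynovitis and cuff damage overlap with ordinary disease. They will probably spread across the existing classes. Even if they made up a tenth of a class and had a finding 20 percentage points more often, its probability would move by only two points.

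The other risk is that findings travel together within a class, particularly bursitis and impingement, which sonographers often report as a pair. A residual correlation of roughly 0.15 across the cohort, or 0.3 within one class of 750, could approach that BIC threshold. That is possible, but it would typically split a recognisable class into two similar ones, leaving well-separated patterns visible.

Under your supposition, expect four classes closely matching the real patterns, each with high probabilities for its defining findings and with most patients confidently assigned. Rheumatoid arthritis should at most blur them slightly. If BIC prefers five, inspect the bivariate residuals and allow for any dependent pair before naming a new subgroup.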